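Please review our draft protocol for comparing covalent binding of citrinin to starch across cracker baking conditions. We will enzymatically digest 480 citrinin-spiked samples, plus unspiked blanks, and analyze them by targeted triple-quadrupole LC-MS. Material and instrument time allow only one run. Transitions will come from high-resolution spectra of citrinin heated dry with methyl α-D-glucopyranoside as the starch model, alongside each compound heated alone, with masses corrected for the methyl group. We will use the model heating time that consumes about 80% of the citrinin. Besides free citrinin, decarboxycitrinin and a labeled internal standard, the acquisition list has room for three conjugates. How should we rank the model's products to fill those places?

We can first discard anything that appears when either compound is heated alone, and require formulas and fragments consistent with both a citrinin-derived part and a sugar. The methyl glucoside sensibly blocks the anomeric position, as nearly all starch residues do, and our unspiked blanks will expose matrix interferences. The tempting next step is to take the three largest remaining peaks.

However, at 80% citrinin consumption, the largest peaks may be products that have already decarboxylated or dehydrated further. A cracker stays moist for much of its bake, so milder conditions could favor earlier conjugates. If we monitor only late products, we could mistake a change in conjugate type for a change in total binding.

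We also need to ask what reaches the instrument. Subtracting the methyl group predicts a conjugate carrying one glucose, but the model never has to be cut out of a polymer. Bulky substituents hinder amylases and amyloglucosidase at neighboring bonds, so modified starch commonly leaves substituted short oligosaccharides. Our conjugates could therefore emerge 162 or 324 Da heavier than predicted, and the triple quadrupole would miss them. We are inferring this from other modified starches, and citrinin conjugates may digest fully, but nothing in the draft tests it. Neither the internal standard nor loss of free citrinin would distinguish missed conjugates from degradation, and we cannot recover unmonitored masses afterward.

With one run, the risk of choosing the wrong three is too large to rank on model abundance alone. We should divert a little of the model work to citrinin heated with actual starch under our mildest and harshest baking conditions, digest it by the planned method, and search the high-resolution spectra for the model's products carrying one, two or three glucoses. We then rank by signal in those digests, giving one place to the leading conjugate at each extreme and the remainder to the strongest not yet chosen, with transitions taken from the species actually observed.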